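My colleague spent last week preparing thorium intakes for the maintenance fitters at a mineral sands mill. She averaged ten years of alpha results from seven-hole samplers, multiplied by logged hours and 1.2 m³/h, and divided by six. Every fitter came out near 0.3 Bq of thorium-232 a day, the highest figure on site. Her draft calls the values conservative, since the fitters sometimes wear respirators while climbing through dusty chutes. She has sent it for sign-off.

The draft has not shown that these values are conservative. They could be severalfold low, and the fitters agree with one another only because they share one average.

The main omission is a measurement on the workers themselves. Their predicted urinary thorium is roughly 0.06 mBq/day, above ICP-MS detection limits, although lung counting may be too insensitive. Collect several 24-hour urines per fitter and confirm that the signal clears the background in unexposed controls. Divide each net result by the current ICRP prediction for 1 Bq/day over that fitter's service, assuming Type S absorption, nose breathing and measured particle size. Compare this intake with the same years' air estimate, varying dissolution rate, particle size and mouth breathing.

The air calculation also needs attention. Seven-hole heads can miss half or more of coarse dust, loaded filters absorb alpha particles, and heavy work calls for 1.7 m³/h. Repeated individual sampling should test the grouping.

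Reassess anyone whose discrepancy persists. Respirators cannot explain a higher urine-based estimate, because wearing them reduces intake.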